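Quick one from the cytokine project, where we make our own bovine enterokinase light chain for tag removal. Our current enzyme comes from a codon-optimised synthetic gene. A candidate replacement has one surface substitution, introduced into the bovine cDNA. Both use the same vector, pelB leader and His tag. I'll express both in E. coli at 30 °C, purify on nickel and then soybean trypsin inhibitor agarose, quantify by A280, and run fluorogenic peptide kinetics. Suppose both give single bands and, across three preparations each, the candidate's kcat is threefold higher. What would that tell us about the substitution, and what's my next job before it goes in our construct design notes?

My two enzymes differ before either is a protein, because one is translated from optimised codons and the other from bovine codons. The shared vector, leader and tag leave that difference intact. Translation rate and expression load can affect export and folding, and rare codons can cause misincorporation. For a protease that needs several correct disulfides, the gene could influence quality as well as yield.

In the periplasm, the leader must be removed precisely so that the new N-terminal isoleucine can activate the enzyme. Nickel then collects tagged molecules whether or not they have matured properly. The inhibitor column is much more selective, and I expect grossly misfolded material to leave in its flow-through. That makes a threefold difference in dead protein less likely, but binding a tight inhibitor does not prove normal turnover. Subtly different forms could be retained together, and some enzyme could lose activity during elution and storage.

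A280 then counts everything left, and a single band cannot reliably distinguish those forms. One substitution will barely alter the extinction coefficient compared with a threefold effect, and fitting full substrate curves should separate kcat from Km. My calculated kcat is nevertheless an average over all the protein present. Three preparations show that the difference is reproducible, but any effect of the gene would recur in all three.

A surface residue could certainly alter catalysis, so I have no reason to dismiss the candidate. Active-site titration would correct the enzyme count, though it could still count sluggish forms as active. Only a matched coding background isolates the residue.

I would conclude that the candidate construct gives higher apparent turnover, with the substitution's contribution unproven because codon background is a real risk. Before it enters the design notes, I'll put the substitution into our codon-optimised gene and compare it alongside the current enzyme, calculating kcat from titrated active sites.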